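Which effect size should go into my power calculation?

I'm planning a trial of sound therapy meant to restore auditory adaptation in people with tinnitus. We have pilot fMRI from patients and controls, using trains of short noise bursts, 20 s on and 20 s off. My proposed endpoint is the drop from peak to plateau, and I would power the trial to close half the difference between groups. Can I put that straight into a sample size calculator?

First find out whether that difference reflects what your therapy targets. The undershoots following individual bursts add up during a train and depress the plateau. If patients have weaker undershoots, their drop will be smaller even with normal adaptation.

Return to the pilot traces and express them as percent change from a recovered baseline at −4 to 0 s. Get each person's transient at 4–6 s, sustained level at 12–20 s and offset at 26–30 s, checking the timing against the combined average. Compare the groups on these and on the drop. Then, most importantly, compare plateaus between patients and controls with similar offsets, backed by sustained ~ group + transient + offset.

If a gap remains with comparable transients and offsets, calculate sample sizes across its confidence interval. If it vanishes, the pilot does not establish an adaptation endpoint, though adjusting can hide real effects.

Support for this concern is modest, and it depends on timing. You can check it by simulating your burst train without adaptation, changing only undershoot depth.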